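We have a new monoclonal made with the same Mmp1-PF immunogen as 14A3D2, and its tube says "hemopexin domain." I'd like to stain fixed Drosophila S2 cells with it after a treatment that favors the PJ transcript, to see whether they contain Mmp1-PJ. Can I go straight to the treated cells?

Test recognition first. That immunogen extends into an alternatively spliced tail, and 14A3D2 misses PJ while detecting PF and PC. Your clone may bind elsewhere, so neither its label nor its sibling settles this.

Group identical proteins (PD and PG equal PF) and align each with the entire immunogen. Partial matches, including PJ, remain uncertain. Express tagged PF, PC and PJ separately, then co-stain for the tag and with your clone. Tag-only staining means that isoform is missed.

Trust negative staining only if PJ is recognized, and attribute positive staining to PJ only after excluding other detected forms.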